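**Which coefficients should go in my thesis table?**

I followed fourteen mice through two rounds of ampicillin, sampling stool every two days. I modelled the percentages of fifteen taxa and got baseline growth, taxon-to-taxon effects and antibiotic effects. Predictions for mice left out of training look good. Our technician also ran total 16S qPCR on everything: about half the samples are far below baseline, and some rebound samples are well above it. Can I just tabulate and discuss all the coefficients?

What catches my eye is that half your samples have very low totals while others overshoot. Divide every total by the overall mean to get N, and calculate its variance. Well below 1, relative and absolute fits should agree reasonably. Yours could easily reach 1, and in that case you should not interpret the relative growth rates.

With reference taxon D, the Lotka-Volterra dynamics are:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u

Fitting percentages fixes N at 1, so you would expect the interactions A to take the damage. In practice, growth g can lose all agreement with the absolute fit, while A is fairly well preserved and the antibiotic effects B are preserved best. The intercept may soak up the missing load effect, though that explanation is untested. Forecasts can stay good throughout, so yours do not settle the question.

You can check directly:

1. Smooth with (p + 0.001)/1.015, since smaller offsets can upset forecasts. Multiply by N for absolute abundances x.
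2. Pick D from the taxa that never disappear, minimizing the variance of Δlog p/Δt.
3. Regress Δlog(pᵢ/p_D)/Δt on the previous proportions and the ampicillin indicator u. Regress Δlog xᵢ/Δt on the previous abundances and u.
4. Use ridge for both, because elastic net could drop different terms from each. Tune separate penalties for g, A and B by withholding whole mice.
5. Subtract D's parameters from the absolute estimates, and calculate one correlation between fits per class.
6. Compare withheld forecasts with a no-change baseline.
7. For the table, express B against the taxon steadiest during dosing by subtracting its coefficient.

Label the entries as differences, and be wary of the signs of weak effects and of taxa that truly vanish. The evidence for this advice is slim and does not cover variances far above 1, so give your own comparison priority. Even close agreement does not prove the biology.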